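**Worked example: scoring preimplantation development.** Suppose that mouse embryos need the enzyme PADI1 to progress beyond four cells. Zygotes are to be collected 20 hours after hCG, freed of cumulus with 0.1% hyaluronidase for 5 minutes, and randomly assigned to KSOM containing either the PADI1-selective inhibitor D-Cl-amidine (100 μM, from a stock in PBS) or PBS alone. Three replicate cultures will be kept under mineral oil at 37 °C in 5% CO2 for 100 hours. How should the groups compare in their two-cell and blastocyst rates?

Zygotes collected 20 hours after hCG should cleave within about a day, relying largely on maternal stores. A requirement for PADI1 beyond four cells would leave that division intact. The 100-hour culture ends about 120 hours after hCG, which gives healthy controls enough time to form blastocysts. Brief hyaluronidase treatment is shared by both groups, and the PBS vehicle is matched.

The main concern is that days in 100 µM inhibitor could injure embryos independently of PADI1. The compound carries a reactive chloroacetamidine group, so off-target alkylation is possible. However, this is a fairly weak electrophile whose efficient reaction depends on positioning in the enzyme's active site, and 100 µM is an ordinary cellular concentration for this class. The charged molecule is also an unlikely membrane disruptor. To change the expected comparison, toxicity would have to stop the first cleavage within hours, which is improbable. Slower injury could contribute to later arrest, but nothing given suggests that it would dominate. Embryos should be inspected when they first stall, since prolonged arrest of any cause can end in degeneration.

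The opposite concern is loss of inhibitor during culture. A charged amidine should partition little into mineral oil. Some hydrolysis may occur, but inhibition is irreversible and the relevant stages fall within roughly the first two days, so activity need not last the full 100 hours.

The groups should therefore have similar, high two-cell rates, while the blastocyst rate should be much lower with D-Cl-amidine. As a rough expectation for a strain that cultures well, 80–90% or more should cleave in both groups, and most controls should become blastocysts. Few treated embryos should do so, with most stalling at or around four cells. Two-cell rates are best scored at about 24 hours of culture and blastocysts at the end.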